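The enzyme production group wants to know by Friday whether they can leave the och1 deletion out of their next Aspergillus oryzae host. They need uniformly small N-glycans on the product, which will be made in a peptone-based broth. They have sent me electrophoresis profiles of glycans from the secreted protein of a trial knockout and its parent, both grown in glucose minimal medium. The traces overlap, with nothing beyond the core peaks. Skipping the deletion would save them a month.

I can't approve that yet, because the parent may simply not use Och1 in this medium. Wild-type A. fumigatus makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, and our species needs checking. I'll request both strains in minimal, Sabouraud and production media, using one batch of each and uninoculated blanks to identify background. I also want the knockout complemented with constitutively expressed och1. Extra peaks in that strain alone would indicate a working enzyme that probably isn't being induced. If the parent makes Och1-dependent glycans in production broth, the deletion stays.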